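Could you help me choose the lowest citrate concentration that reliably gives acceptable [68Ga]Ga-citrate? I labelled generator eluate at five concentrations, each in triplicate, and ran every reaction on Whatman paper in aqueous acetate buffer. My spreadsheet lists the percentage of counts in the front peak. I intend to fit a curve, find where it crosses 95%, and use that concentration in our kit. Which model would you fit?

Check the measurements before fitting anything. Your front peak may include unlabelled gallium, which in this system can run partly at Rf 0.2 and partly with the product at 0.95. Poor reactions would be flattered most, and you could choose too little citrate. The excess equals the free gallium percentage times the fraction migrating. That fraction is unknown, so you cannot simply correct the spreadsheet.

1. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Run eluate and product separately on paper and on iTLC-SG, since findings differ between laboratories. On iTLC-SG, require eluate only near Rf 0.1 and product near 0.9.
3. Repeat the concentration series on iTLC-SG. Correct for background and decay, split scans around Rf 0.5, and calculate 100 × product counts / total counts.
4. Run companion iTLC-SG strips in acid-citrate-dextrose solution A. Their origin percentages show how much colloid contributes to the impurity already counted.

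Then choose the lowest concentration whose replicates all comfortably exceed 95%, and confirm it with fresh batches.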